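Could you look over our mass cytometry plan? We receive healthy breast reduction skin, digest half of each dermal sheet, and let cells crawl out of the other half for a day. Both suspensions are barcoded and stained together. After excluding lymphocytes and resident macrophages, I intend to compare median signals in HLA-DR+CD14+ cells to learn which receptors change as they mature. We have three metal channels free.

Give one channel to CD1c and compare CD14+CD1c+ events in both halves, including dim positives. Your digest gate still holds CD1c− monocyte-derived macrophages. These stay in cultured dermis, so the CD14+ crawl-outs are essentially the CD1c+ dendritic subset. With CD14 alone, a macrophage receptor would seem to drop during maturation simply because its carriers never left the tissue.

Findings vary between labs, so check this in your skin. Digest the spent sheet and run the same panel. CD14+CD1c− cells should persist there and be rare in the medium.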